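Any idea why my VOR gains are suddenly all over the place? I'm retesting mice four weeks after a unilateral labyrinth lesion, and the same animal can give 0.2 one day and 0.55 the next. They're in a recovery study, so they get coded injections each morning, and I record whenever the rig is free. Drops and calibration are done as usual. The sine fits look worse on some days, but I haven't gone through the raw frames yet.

My best bet is the varying interval between injection and recording. The coded drug could change alertness, vestibular compensation or pupil size, so you may be catching it at different stages. Recovery alone shouldn't swing back and forth that much.

Compare raw frames and traces from one mouse's best and worst days, then plot gain against time since injection, which needs no unblinding.

- A large, clipped pupil or a jumping outline means tracking error. The drug may be opposing your drops, or the drops may have deteriorated. Make them fresh, standardise the wait and reject bad cycles.
- Drooping lids or clean but fading responses suggest drowsiness. Use short blocks with the same alerting sound before each.
- Clean traces with lopsided half-cycles or drift reflect the lesion, and a single sine fits these badly. Remove quick phases, allow a velocity offset and fit each direction separately.
- Good fits with different amplitudes point to calibration or a light leak. Compare calibration values, check the headpost and inspect the box for stray light.

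From now on, book a fixed slot, ideally before the morning injection if you want to measure lasting recovery. Run one mouse that way on three consecutive days, alongside an untreated control. If both still vary, suspect the rig or drops. Keep the old videos, since some sessions may be recoverable.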